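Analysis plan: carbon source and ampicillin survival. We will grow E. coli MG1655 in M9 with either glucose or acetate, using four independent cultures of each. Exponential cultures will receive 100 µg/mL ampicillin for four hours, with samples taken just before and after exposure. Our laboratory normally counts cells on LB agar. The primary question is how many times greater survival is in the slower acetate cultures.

Survival will be measured by most probable number (MPN). LB agar can miss damaged survivors, perhaps fiftyfold in fast cultures but hardly at all in slow ones, which would inflate acetate's apparent protection. We will wash each sample, prepare six tenfold dilution series in its own drug-free treatment medium, and incubate until no further wells turn turbid. Survival is the final MPN, calculated from the positive wells, divided by the pretreatment MPN. Because the bias may vary by strain, we will plate the same suspensions and accept colony counts only for conditions where they match MPN.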